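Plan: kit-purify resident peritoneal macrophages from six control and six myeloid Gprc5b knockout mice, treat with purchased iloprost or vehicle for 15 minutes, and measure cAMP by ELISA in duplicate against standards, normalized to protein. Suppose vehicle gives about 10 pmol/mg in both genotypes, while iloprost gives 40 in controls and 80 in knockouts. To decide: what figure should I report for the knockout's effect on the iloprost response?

Report that the knockout increases the iloprost-induced rise in cAMP **about 2.3-fold**, from 30 to 70 pmol/mg above vehicle. That is an extra 40 pmol/mg, or a response roughly 130% larger.

The response is the stimulated value minus its own baseline, giving 40 − 10 = 30 pmol/mg in controls and 80 − 10 = 70 pmol/mg in knockouts. Dividing 80 by 40 gives twofold, which correctly describes the cAMP level after treatment but includes the basal cAMP that was there anyway. The same data can be described as fourfold versus eightfold stimulation over vehicle, so state which measure is being used.

An inactive iloprost stock would be a concern if both genotypes had stayed near 10 pmol/mg. Here it raised cAMP fourfold in the controls, so it is plainly active. Both genotypes receive the same stock, and a partial loss of potency could not create a difference between cells that otherwise respond alike.

For the analysis, average the ELISA duplicates and subtract each mouse's vehicle value from its iloprost value. Compare the six control increments with the six knockout increments, for example by Welch's t-test, and give the difference with its 95% confidence interval. Plot the individual mice under both treatments so that the matching baselines are visible.

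The results sentence can read: “Myeloid Gprc5b deletion increased the 15-minute cAMP response to iloprost approximately 2.3-fold, with similar basal cAMP in both genotypes.”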